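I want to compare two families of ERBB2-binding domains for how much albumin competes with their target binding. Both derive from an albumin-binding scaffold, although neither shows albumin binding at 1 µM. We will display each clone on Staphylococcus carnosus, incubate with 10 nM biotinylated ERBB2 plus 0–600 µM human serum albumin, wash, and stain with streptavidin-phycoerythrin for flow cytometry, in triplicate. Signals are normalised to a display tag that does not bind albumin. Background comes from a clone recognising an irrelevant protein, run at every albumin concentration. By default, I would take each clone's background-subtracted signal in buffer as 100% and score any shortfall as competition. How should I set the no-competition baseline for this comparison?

Using buffer as 100% assumes that a clone with no albumin affinity would give the same signal at every albumin concentration. At 600 µM, albumin is about 40 mg/mL, so I need to test that assumption.

Real competition remains plausible. A dissociation constant of 100 µM would give only 1% occupancy at 1 µM, but about 86% at 600 µM without ERBB2. Neither family can therefore serve as the non-competing reference.

The tag doesn't bind albumin, so it should handle display differences. Free biotin in the albumin should wash away before streptavidin arrives. The irrelevant clone tracks background at each concentration, but it has no specific ERBB2 signal, so it can't reveal anything that scales that signal.

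Could albumin do that? With ERBB2 at only 10 nM, albumin could reduce losses to plastic or favour binding through crowding, raising the signal. It could also slow association or weakly sequester ERBB2, lowering it. I can't predict the net effect. If it raised signal by half, a clone losing a third to competition would read 100% and look unaffected. A shared effect might preserve the ranking, but I want the amount of competition.

So I need a reference that binds ERBB2 and has no albumin-binding ancestry, such as an ERBB2 affibody. It should have similar occupancy at 10 nM, since a saturated reference would miss changes in available target.

I'll display that reference with the same tag and run it through the full albumin series alongside both families. After tag normalisation and background subtraction, I'll express each clone relative to its own buffer value, then divide by the reference's corresponding value at each albumin concentration. The reference curve is my no-competition baseline, and I'll score shortfalls below it as competition.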